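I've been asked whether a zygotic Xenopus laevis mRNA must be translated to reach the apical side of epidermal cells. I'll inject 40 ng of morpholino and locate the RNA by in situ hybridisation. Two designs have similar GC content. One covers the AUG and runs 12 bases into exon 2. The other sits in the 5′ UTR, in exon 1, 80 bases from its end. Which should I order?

I need to stop a molecule being used without changing how it's made, yet one design straddles a seam formed during its manufacture. Even partial binding beside an unfinished seam can stop it closing, probably by denying the machinery access.

The first oligo could therefore leave intron 1 in place. If that RNA stayed in the nucleus or decayed, I'd lose the apical signal and wrongly decide that localisation needs translation.

I'll order the second. About 12 contiguous matches at a junction can cause retention, and although the evidence is slim, I needn't take the risk. A target within an internal exon would risk skipping, but this one is in the first exon. I'll still run RT-PCR across exons 1 to 3 at 40 ng, using DNase-treated RNA and control-injected siblings, and sequence any longer or shorter product before scoring localisation.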